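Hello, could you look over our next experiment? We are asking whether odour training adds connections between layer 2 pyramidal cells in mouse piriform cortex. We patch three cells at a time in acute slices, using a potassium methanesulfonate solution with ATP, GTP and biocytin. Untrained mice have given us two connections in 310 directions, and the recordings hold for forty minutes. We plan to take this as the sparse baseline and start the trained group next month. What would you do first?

I would first establish whether that baseline depends on your pipette solution. In rat CA3, patching can hide most pyramidal connections, possibly through ATP and GTP expelled on approach, and long, stable recordings offer no protection. The evidence is limited and may not extend to piriform cortex, so measure the effect rather than borrowing a correction.

1. In untrained mice, interleave slices recorded with your present solution and with one lacking ATP and GTP. Match age, temperature, layer and cell spacing.
2. Aim for about 500 directions each, enough to separate roughly 1% from 4%. Minimise pressure and repeated approaches, and follow response amplitudes for rundown.
3. Divide connections by directions in each group and take the ratio, with intervals clustered by mouse.
4. Trace the fills. Many contacts between apparently unconnected cells would count against axon loss.

If omitting nucleotides reveals connections, use that solution for both training groups, since masking could obscure a learning effect. Meanwhile, call your figure a detection rate, give the recipe and leave out "sparse".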